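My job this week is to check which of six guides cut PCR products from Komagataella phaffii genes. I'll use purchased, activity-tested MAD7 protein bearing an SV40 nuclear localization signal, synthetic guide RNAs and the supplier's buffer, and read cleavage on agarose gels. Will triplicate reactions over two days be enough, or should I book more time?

This enzyme carries a tag familiar from work with a different one. Borrowed fittings sometimes perform badly on a new protein, and then a schedule built on the usual success rate falls apart. Expressed inside K. phaffii, MAD7 with SV40 usually gives very few mutants, despite that signal's good record with Cas9. The host's Set7 signal generally does far better, with the exact coding sequence setting how much.

The mechanism is unknown, but that problem concerns a gene expressed in living yeast. My tubes have no gene to translate and no nucleus to reach, and the protein is already known to cut. Two days will do. I'll run eighteen reactions plus the usual no-guide controls, use the enzyme as supplied, and read the gels on the second day.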